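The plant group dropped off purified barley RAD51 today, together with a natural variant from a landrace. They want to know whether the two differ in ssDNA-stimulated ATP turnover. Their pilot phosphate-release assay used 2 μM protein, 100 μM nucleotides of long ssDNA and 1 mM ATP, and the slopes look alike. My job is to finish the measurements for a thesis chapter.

Their mixture works out to 50 nucleotides per protomer. Simply replicating it would assume that activity levels off with DNA. Human RAD51 breaks that assumption: its rate crests around 3 nucleotides per protomer, then drops enough that a variant nearly twofold slower can match it. I do not know whether barley behaves this way. It may just plateau, and a titration will tell me.

For each protein at 2 μM, I will measure initial rates with 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, plus their original 100, after checking that 1 mM ATP saturates. The low points matter most, since a flat stretch at high DNA could lie well below the maximum.

If both curves rise and stay level, the pilot condition stands. If they crest together, I will compare absolute turnover at that ratio. If the landrace protein needs more DNA to crest, I will suspect poorer binding or assembly, remeasure both protein concentrations and test binding directly. The chapter should then show both complete curves.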